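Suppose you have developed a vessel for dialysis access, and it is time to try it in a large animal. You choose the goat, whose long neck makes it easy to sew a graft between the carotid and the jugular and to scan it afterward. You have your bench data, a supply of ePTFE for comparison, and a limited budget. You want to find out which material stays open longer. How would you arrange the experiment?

Most of you will want one material on each side. But think about what the jugulars do. They drain the head. Your material and ePTFE can each provoke narrowing where they meet the vein, and in a month or so both exits may be restricted. If the smaller veins cannot cope, the brain swells and you lose the goat.

So first, and above all, use one graft per animal. Leave the other jugular alone, or do a sham operation if you need that control. The grafted vein may still narrow, but you have kept a spare.

Second, assign material and side at random, keeping left and right balanced. A handful of goats per group tells you about feasibility. Comparing patency takes more.

Third, if you truly must graft both sides, agree on neurological humane endpoints and take a few animals past four weeks before committing the rest. Divide the number you need by one minus the expected loss fraction. Using a third as a working guess, you would enroll twelve to keep eight.

Fourth, scan both veins along with the grafts, say weekly. When both veins narrow, think of the brain first. Call the vet promptly and check more often, even if the goat is lively and flow is excellent. Head swelling, dullness, head pressing, unsteadiness, blindness or seizures means an emergency.

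Fifth, cut sections through the venous junction and outflow vein before you blame a clot, because neointimal overgrowth alone can block a graft. If an animal dies early, look at its brain.

Sixth, work out patency again with every graft you implanted. Counting only survivors hides your worst outcomes.

How certain is all this? Labs have had differing results, and these safeguards come from reasoning rather than testing, so check your own animals and update that loss fraction. Other species may have different collaterals, and the argument does not carry directly to arterial interposition grafts or shunts in a limb.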